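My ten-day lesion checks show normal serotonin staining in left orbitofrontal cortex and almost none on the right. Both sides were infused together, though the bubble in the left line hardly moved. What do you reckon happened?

The left side almost certainly got little or no toxin. The bubble should travel with the infusion, so one that hardly moves means there was hardly any flow. The good lesion on the right shows that the toxin, survival time and staining all worked.

A blocked cannula is likeliest, usually from tissue or blood picked up on the way down, though kinked tubing does the same. Next is a leak at the syringe end of the line, or enough trapped air to compress and absorb the stroke. The other possibility is that the left plunger wasn't seated against the pump's pusher block.

To tell them apart, reassemble the same setup with saline and run it at your surgical rate, watching the plungers, joints and tips. If the left plunger doesn't move, reseat and clamp the syringe. If a joint gets wet, recut or replace the tubing. If neither happens and no drop forms, remove the cannula: flow from the bare tubing means the cannula needs clearing or replacing, while no flow points to air or a leaky syringe. A clean bench run doesn't exclude a plug that has since washed out.

For the next surgery, prime both lines so the small marker bubble is the only air, nick the dura, and confirm a droplet at each tip just before lowering. Mark each bubble's starting position and check its travel, which is about 16 mm per microliter in PE10 tubing. If one stalls, let the good side finish and sit for its usual diffusion time, then withdraw, clear the line and deliver only the missing volume. If it keeps happening, infuse one side at a time through the reliable line.

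Treat the affected animals as unilateral lesions and leave them out of the bilateral analysis. Check any others done with that line, too, and glance at the left track in your sections to confirm that it reached the target.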